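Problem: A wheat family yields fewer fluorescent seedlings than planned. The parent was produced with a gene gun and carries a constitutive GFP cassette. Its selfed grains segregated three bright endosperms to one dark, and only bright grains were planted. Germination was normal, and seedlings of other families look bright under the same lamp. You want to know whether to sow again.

Likely cause: The transgene is active in endosperm but silent in the embryo. Neither a constitutive promoter nor 3:1 segregation prevents this. Allow for a shortfall near 10% across bombarded wheat families, with occasional families giving no expressing seedlings. That average is poorly established across cultivars and constructs.

Check: Before resowing, measure agreement separately for every event.

1. Cut a sample of bright and dark grains, score each endosperm, and germinate each embryo half in a labeled well.
2. Tally grains as positive in both tissues (a), endosperm only (b), seedling only (c), or neither (d).
3. Expect N × a/(a+b) expressing seedlings from N bright grains that germinate.
4. Run transgene PCR on dark seedlings. A positive result indicates a silent carrier.

Remedy: If the measured loss is small, sow enough to cover it. If it is nearly total, switch to another independent event, because more grain will not help. Choose the final plants by their own fluorescence, and confirm expression in their offspring.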